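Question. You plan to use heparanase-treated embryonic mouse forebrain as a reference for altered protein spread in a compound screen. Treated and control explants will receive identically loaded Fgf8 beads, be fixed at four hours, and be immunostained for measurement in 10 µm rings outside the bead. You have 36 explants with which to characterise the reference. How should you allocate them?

Model answer. The design judges a triggered process from one late sample. Where clearance or recovery continues during the wait, an early effect can disappear or change sign, and replication cannot retrieve it. After a local lesion in rat orbitofrontal cortex, serotonin can return to normal within about three months, probably through fibre regrowth, so a late assay makes a successful lesion look failed however many rats are used.

Here the treated gradient exceeds control at one hour but is nearly undetectable at four. Eighteen explants per group would give a precise but misleading picture of poor spread.

Moreover, identically loaded beads do not stay equal in this system: those in treated tissue lose about half their signal by four hours. I would therefore allocate six explants per group to each of one, two and four hours, processed in parallel. In every explant I would measure a thin band just inside the bead's edge, subtracting blank-bead background. I would define the reference from times when bead signals match, and report later depletion separately.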